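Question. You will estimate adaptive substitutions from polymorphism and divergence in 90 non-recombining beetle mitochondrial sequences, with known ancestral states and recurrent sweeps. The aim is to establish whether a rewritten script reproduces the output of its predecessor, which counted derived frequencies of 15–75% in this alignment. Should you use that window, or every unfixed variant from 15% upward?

Model answer. The narrower window throws away one end of the data, which misleads when that end is distinctive. A crab organ that loses its hormone-rich regions during dissection, for example, seems to have released its hormone.

Similarly, sweeps without recombination fix weakly harmful mutations, and variants above 75% record this. Omitting them tends to exaggerate adaptation, and may well do so here.

However, that error matters only when the estimate is taken as a statement about evolution. This question concerns agreement between programs. Two correct implementations given identical data will carry identical bias, whereas changing the window could make them disagree.

Use 15–75%, treat the boundary values as the predecessor did, and confirm that the polymorphism counts and final estimates match.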